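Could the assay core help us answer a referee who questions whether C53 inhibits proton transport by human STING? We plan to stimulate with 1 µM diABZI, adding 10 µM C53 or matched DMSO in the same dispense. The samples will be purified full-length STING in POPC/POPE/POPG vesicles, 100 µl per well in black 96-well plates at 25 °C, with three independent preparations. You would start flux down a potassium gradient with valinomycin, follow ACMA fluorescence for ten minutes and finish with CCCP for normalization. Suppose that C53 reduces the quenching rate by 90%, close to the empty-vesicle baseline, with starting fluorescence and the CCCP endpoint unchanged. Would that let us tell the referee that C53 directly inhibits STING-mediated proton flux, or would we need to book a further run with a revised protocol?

I need to know whether anything other than inhibition of STING could remove 90% of the rate while leaving both ends of the trace intact. Optical interference is conceivable at 10 µM, but absorbance or dye quenching on that scale should shift the starting fluorescence or the CCCP response, and neither moves.

Could C53 be acting on the bilayer? If I assume 100 µM lipid, it could reach one molecule per ten lipids, so I cannot dismiss that on amount alone. However, a proton leak would speed quenching in this assay. Rupturing vesicles or dissipating their potassium gradient would slow it, but losing enough driving force to explain a tenfold drop should also shrink the CCCP quench, which draws on the same gradient.

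Interference with valinomycin deserves a closer look, because an endpoint is not a rate. For that to explain the result, though, potassium efflux would have to become the bottleneck, holding the trace near baseline for ten minutes. CCCP needs the same counterflow, so it could not then bring the signal to its usual endpoint in a normal finishing read. The planned normalization already covers this.

Next I wonder about adding both compounds together. Slow C53 binding would allow early flux and understate the inhibition. Simple competition is unlikely because diABZI occupies the cytosolic ligand-binding domain, whereas C53 binds in the transmembrane region. Sequestration would have to remove nearly all of a 1 µM agonist whose affinity is typically nanomolar, and nothing here suggests that. C53 might prevent opening instead of plugging an open pore, but either is inhibition of STING-mediated flux, and the referee has not asked me to separate them. A subtle effect through bilayer mechanics remains formally possible, but it is a strained explanation for near-complete inhibition by a known STING ligand.

With purified protein, there is no trafficking or downstream signalling to act through. The empty vesicles tie the flux to the protein, and a tenfold effect reproduced in three preparations would far exceed ordinary well-to-well scatter.

I am confident that this result would suffice, and I would not book another run. I would tell the referee that C53 directly inhibits proton flux mediated by purified, reconstituted human STING.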